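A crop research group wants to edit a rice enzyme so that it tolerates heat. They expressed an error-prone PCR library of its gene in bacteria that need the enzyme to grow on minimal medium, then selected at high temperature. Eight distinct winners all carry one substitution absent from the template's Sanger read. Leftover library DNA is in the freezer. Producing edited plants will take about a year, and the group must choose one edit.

**1. Do eight matching winners justify choosing that edit?**

They do not. An undetected minority of template molecules can found most of a library through an amplification or cloning bottleneck. Later errors make their descendants look independent. A neutral mutation starting at frequency f reaches all eight winners with probability f^8, or about two thirds if f is 0.95.

**2. Which inexpensive measurement should come before the decision?**

The group should transform the leftover library, plate it under permissive conditions selecting only for the plasmid, and sequence about four randomly picked colonies. This samples starting frequencies, which another template read cannot do. A substitution found here too is probably background. Its absence would argue against dominance without proving rarity.

**3. If all four colonies carry it, how should the edit be chosen?**

Attention should move to changes found only in winners, especially clustered or chemically similar ones. Each candidate and the shared substitution should be rebuilt individually in a purified, verified parent clone and compared with it in fresh cells. Candidates that fail may need the shared change, but a single edit must work alone.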